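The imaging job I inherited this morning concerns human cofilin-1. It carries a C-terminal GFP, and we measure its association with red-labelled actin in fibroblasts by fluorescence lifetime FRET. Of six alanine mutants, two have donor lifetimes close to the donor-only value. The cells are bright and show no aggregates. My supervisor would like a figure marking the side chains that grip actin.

These measurements were made in living cells, where LIM kinase can phosphorylate cofilin at S3 and stop it binding actin. A mutant that collects more phosphate there would give the same long lifetime as one missing a contact. Brightness cannot separate the two.

What I need most is an S3A version of every mutant, imaged in the same session as its parent, wild type and plain S3A. For each of the fourteen, I will calculate efficiency as E = 1 − (lifetime with acceptor / donor-only lifetime), choosing cells with similar acceptor levels. S3A may bind more to begin with, so it is the baseline for doubles, and wild type is the baseline for singles.

Sister dishes will give me phospho-S3 relative to total cofilin-GFP. The S3A fusion band should be blank with the phospho-antibody.

More phosphate plus restored FRET in the double would suggest that I had merely tripped the off switch. Incomplete restoration leaves both explanations open. I will mark a possible contact only if FRET stays low with S3A and the protein proves folded.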